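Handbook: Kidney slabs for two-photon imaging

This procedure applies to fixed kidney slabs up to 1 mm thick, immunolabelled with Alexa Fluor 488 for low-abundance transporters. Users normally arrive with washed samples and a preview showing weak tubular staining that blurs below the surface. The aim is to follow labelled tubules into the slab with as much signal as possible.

1. Avoid defaulting to RIMS. Its high iohexol content dims xanthenes, including this dye, and two-photon excitation should not be expected to prevent that. Related iodinated contrast agents also reduce signal.
2. Make OPTIClear from 20% w/v N-methylglucamine, 25% w/v 2,2'-thiodiethanol and 32% w/v iohexol in water, set to pH 7-8 with HCl. Lowering iohexol is the key change, and it lessens the dimming without abolishing it. Thiodiethanol matches lipid-rich regions, while N-methylglucamine helps infiltrate dense protein.
3. Record spare slabs in buffer before clearing. You need this baseline because experience comes chiefly from brain.
4. Soak each in at least triple its volume at 37 °C with gentle mixing. The medium usually penetrates within six hours.
5. Remeasure superficial tubules without altering settings, and divide by the baseline after subtracting each background. Deeper down, improved clarity can conceal dimming.
6. Inspect the deepest plane required, alongside a spare in RIMS. Adopt the brightest medium that gets there, because transparency alone does not ensure detection.
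7. Standardise soaking time, image without delay and store in PBS, because fluorescence declines during extended immersion.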